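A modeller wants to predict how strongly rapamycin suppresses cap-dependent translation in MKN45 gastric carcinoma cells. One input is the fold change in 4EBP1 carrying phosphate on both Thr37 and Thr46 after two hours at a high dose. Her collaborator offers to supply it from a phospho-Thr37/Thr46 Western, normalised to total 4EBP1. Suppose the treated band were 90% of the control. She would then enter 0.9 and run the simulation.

**1. Would 0.9 be the right input?**

No. Her parameter describes the doubly phosphorylated form, but the antibody also binds the singly phosphorylated one. In these cells, high-dose rapamycin cuts the double form to around a quarter and raises the single about threefold, with little change in total protein. The band sums them in unknown proportions, so they might nearly cancel, or the band might fall if the single form contributes little. Entering 0.9 would greatly understate the loss she means to model.

**2. How should the input be measured?**

Each form needs comparing with its own isotope partner, which is captured and ionised alike. Passage cells six times in light or heavy (Lys+8/Arg+10) medium, then treat heavy cells with rapamycin and light cells with vehicle. Lyse in 9 M urea plus phosphatase inhibitors, reserve some for blots, and mix the rest 1:1 by protein. Reduce, alkylate and dilute 1:4. Digest 100–200 µg overnight in 10 µg/mL trypsin and clean up on C18.

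Attach 7 µg of the phospho-antibody per 100 NHS beads, making separate beads for total 4EBP1. Incubate the digest with three beads per target for 3–12 hours at 4°C in 1 M KCl/100 mM Tris, pH 8.0. Rinse successively in PBS, 10 mM ammonium bicarbonate and water. Spray-elute in microwells using 5 mg/mL CHCA in 50% acetonitrile/0.4% TFA. In linear-mode MALDI, find the two forms about 80 Da apart and calculate heavy/light for each.

**3. What should go into the model?**

She should document drug action by blotting the reserved lysates for 4EBP1 pSer65/pThr70, RPS6 pSer235/pSer236 and totals, expecting phosphorylation to drop. The single form's ratio belongs to one combined variable, because this measurement cannot tell pThr37 from pThr46. For the input she originally wanted, she should enter the double form's heavy/light ratio divided by that of total 4EBP1.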